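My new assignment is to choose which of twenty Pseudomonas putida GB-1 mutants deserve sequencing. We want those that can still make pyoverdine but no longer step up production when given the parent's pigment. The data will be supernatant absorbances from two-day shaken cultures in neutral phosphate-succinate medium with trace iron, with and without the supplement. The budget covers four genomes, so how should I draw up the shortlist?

Most people would grow everything with ferric chloride and pick the mutants whose pigment fails to rise on supplementation. By that rule I would select the parent itself. In this medium, 2 µM FeCl3 already induces GB-1, and cultures given 10 µM of their own pyoverdine end below that control. I can't screen for the loss of a response that my assay conceals in the wild type.

With fresh 2 µM FeSO4, the parent makes next to nothing for two days, while a 1 µM supplement takes it to tens of micromolar. That is the contrast I need.

Each mutant and the parent will therefore get triplicates with 0 and 1 µM pyoverdine, using ferrous sulfate dissolved and filtered just beforehand. Unsupplemented 2 µM FeCl3 tubes still have a job, since they show which mutants can make pigment. I'll convert A400 using 19,000 M⁻¹ cm⁻¹, deduct the supplement, and record OD600 so that I don't mistake poor growth for a lost response.

I'll sequence up to four mutants that grow well and produce pigment with FeCl3, choosing those that fall furthest short of the parent's response with FeSO4.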